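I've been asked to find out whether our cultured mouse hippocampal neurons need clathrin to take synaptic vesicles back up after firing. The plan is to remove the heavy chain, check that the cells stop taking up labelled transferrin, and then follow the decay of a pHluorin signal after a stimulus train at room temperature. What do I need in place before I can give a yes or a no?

A quick "no" could mistake too little depletion for independence. With roughly three quarters of somatic clathrin gone, transferrin uptake is largely blocked while retrieval looks almost normal. At around 90% loss, retrieval is strongly inhibited too. Labs disagree on this, perhaps for reasons other than depth, so I need my own curves.

I'll sample daily down to about 90% loss, measuring clathrin in somata and boutons, transferrin uptake, and pHluorin decay normalized to its peak. Then I'll plot both processes against the clathrin left. Any block must be reversed by wild-type heavy chain, with AP2 and dynamin undiminished and the lingering signal quenched by external acid.

Why would retrieval outlast transferrin uptake? Probably the remaining clathrin is enough to sustain it, but that hasn't been shown, and boutons might simply lose theirs later.

If retrieval survives my deepest depletion, I'll report only that it tolerates that measured loss. If it fails near 90% and is rescued, I'll call it clathrin-dependent and work at that depth.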